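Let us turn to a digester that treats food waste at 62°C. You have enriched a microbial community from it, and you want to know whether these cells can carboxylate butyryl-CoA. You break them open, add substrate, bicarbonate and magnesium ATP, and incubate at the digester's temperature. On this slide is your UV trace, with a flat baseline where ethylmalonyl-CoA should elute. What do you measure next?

You measure ethylmalonate, the product's own free acid. In a hot, crude mixture, hydrolysis alone can erase the thioester peak, with no further metabolism, and UV detection only follows the CoA.

So supply carbon-13 bicarbonate and sample over ten minutes. Dry the stopped samples without hot acid, silylate with MTBSTFA, and run GC-MS beside an ethylmalonate standard. The label shifts mass 303 to 304. Subtract the standard's natural proportion of 304. Does the excess grow, and only when ATP and butyryl-CoA are present? Then you have detected carboxylation, although a rate needs calibration.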